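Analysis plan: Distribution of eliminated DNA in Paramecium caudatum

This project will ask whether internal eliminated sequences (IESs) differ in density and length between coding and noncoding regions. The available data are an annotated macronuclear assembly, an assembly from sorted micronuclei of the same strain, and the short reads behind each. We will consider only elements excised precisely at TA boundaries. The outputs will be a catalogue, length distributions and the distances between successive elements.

The natural first approach is to keep each insertion whose removal between two TAs recreates the macronuclear sequence. Used alone, it would erase the shortest distances we intend to measure. IESs separated by very few retained bases align as one insertion, and a single excision would also take out their spacer and one retained TA. Both would generally vanish from the catalogue. We will therefore freeze the catalogue only after testing for such pairs.

Initial calls will come from local realignment, with every equivalent gap position considered. Insertions that no single TA-bounded deletion explains will be held for review. Independently, we will identify macronuclear positions with a surplus of micronuclear read-alignment ends. TA will not be a criterion, allowing its frequency to serve as a control. After intersecting the lists, we will recover sequence for sites supported only by reads from the held insertions or through local reassembly.

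Every held insertion and read-only site will then undergo the central test. We will locate two closely spaced TAs at the somatic junction and search the germline segment for an internal copy with an identical spacer. The smallest spacer will be one base, and the largest will be set by the closest spacing our aligner resolves reliably.

We will count two IESs when both parts have TA boundaries, both reach the minimum size among our confident calls, and their joint removal yields the exact somatic sequence. With one TA counted per part, the lengths must sum to the net insertion. Competing solutions will be flagged.

Because AT-rich sequence invites coincidental matches, each split will need reads crossing its spacer and outer junctions. The procedure has not been benchmarked, so we will also amplify and sequence a sample of discordant loci from a second DNA preparation and report distributions with and without the splits.

Sensitivity will be assessed against any independently cloned IESs, recognizing that these may contain no close pairs. Nested elements will be left to a separate analysis, as they require excision intermediates or a line retaining the outer IES.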